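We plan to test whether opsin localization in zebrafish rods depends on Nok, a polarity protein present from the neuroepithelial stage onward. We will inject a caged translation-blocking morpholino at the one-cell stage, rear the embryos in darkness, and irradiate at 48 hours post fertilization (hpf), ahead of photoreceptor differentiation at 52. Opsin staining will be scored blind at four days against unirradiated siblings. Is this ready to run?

Your schedule treats the moment that synthesis stops as the moment that function stops. Molecules made beforehand are untouched by a block on synthesis, however, and a process that begins while they remain may go ahead quite normally.

Here the morpholino has four hours to be released and find its message, and the Nok inherited from the neuroepithelium would have to disappear in that same interval. The rods will probably polarize with plenty left. If opsin then reaches the right place, you could conclude that its localization is independent of Nok without ever having deprived a differentiating rod of Nok.

I would move the irradiation to about 30 hpf. Polarity knockdowns in these cells can need nearly a day of lead, and uncaging even at 42 hpf does little or nothing to cell shape. That figure rests on few genes, and opsin is a different readout, so try 24, 30, 36 and 42 hpf before committing. Look for the latest time that clearly shrinks the apical domain while leaving the retina layered. Count rods as well, because uncaging at 30 hpf can cost roughly half to three quarters of them, and missing cells could be mistaken for missing opsin. Finally, fix a few embryos at 52 hpf and stain for Nok. Accept normal opsin localization as a real negative only if the protein is depleted by then.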